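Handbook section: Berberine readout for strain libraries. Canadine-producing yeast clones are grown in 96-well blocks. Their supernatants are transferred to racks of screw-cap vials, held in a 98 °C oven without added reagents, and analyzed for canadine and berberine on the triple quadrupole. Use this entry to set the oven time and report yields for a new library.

1. Assay both compounds before heating, because existing berberine would inflate the yield.
2. Heat pilot replicates with equal headspace for 4, 12, 24, 36 and 48 hours. Berberine can roughly quadruple between hours 4 and 36.
3. Choose a time after which berberine stops rising beyond replicate error. Canadine vanishes much earlier, probably into slowly reacting intermediates, so its disappearance is a poor endpoint.
4. Report moles of berberine gained divided by initial moles of canadine. Always measure this, because broths give anywhere from about a third to 80%.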